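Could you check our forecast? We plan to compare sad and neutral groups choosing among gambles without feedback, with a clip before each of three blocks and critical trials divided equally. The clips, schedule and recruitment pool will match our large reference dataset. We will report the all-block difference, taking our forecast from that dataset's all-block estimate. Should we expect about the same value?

Repeated induction makes me pause, because a renewed treatment can deliver less than it first did. Zebrafish can recover an inhibited enzyme's activity despite daily dosing. Similarly, later clips can still move mood ratings while affecting choices much less, so a first-block estimate would overpredict a three-block average.

However, that error requires the forecast and the result to involve different amounts of repetition. Yours involve the same schedule and the same average. Fading may well occur, but it is already included in your reference value. Expect about that value, within sampling error. Keep the equal division, calculate your sample size from the pooled estimate as usual, and apply no further discount.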